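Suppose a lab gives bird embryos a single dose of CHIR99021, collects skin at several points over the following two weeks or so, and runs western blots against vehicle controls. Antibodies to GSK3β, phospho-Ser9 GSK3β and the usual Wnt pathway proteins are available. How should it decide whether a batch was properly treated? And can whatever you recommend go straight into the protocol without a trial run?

The rules about what to avoid can go in today. The pass criterion needs a trial.

You can safely leave out any requirement for equal total GSK3β, or for reduced GSK3β. In embryonic goose skin, the signal is below control from four to twelve days after one dose. By sixteen days it has recovered or overshot, depending on the dose. Either requirement could therefore reject good material. The cause of the fall is unknown, and you shouldn't assume the same course in other birds or before four days.

You can also rely on the arithmetic. Halving the total doubles the phospho-Ser9/total ratio when the phospho band is unchanged, so always report both bands. Don't grade batches on Ser9, because this ATP-competitive drug works without it.

What needs testing is whether β-catenin distinguishes your treated samples. It is the first candidate because GSK3 marks it for destruction, and it does rise in treated goose skin. Test it as follows.

1. Collect replicate treated and vehicle samples at your dose and at each intended harvest.
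2. Blot total GSK3β and β-catenin, and normalize each separately to a loading control such as β-actin. GSK3β must never be that control.
3. Add a total-protein stain to see whether actin has shifted too.
4. Note what GSK3β does. Where it holds steady, changes in the ratio reflect the phospho band under those conditions.
5. Check whether treated β-catenin stands clear of the variation among vehicle replicates.
6. If the result is unclear, blot LEF1 and c-Myc, which also rise in treated goose skin.

Should you also sequence RNA, missing Wnt pathway enrichment is no reason to fail a batch, as it can be absent while these proteins are raised.

Write in the exclusions now, run the trial, and then pass batches on the downstream proteins that separate from vehicle with comparable loading.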